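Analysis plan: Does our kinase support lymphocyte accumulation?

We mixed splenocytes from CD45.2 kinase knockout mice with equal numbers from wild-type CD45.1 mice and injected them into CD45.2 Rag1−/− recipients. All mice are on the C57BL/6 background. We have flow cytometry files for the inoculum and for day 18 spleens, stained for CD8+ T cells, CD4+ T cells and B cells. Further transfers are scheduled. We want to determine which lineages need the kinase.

Harvest ratios arise from the starting mixture, the knockout and any other differences between the donor strains. In these hosts, wild-type CD45.1 CD8+ cells can finish two- to tenfold ahead of wild-type CD45.2 cells while CD4+ and B cells remain even. Neither the inoculum nor the other lineages can therefore supply the CD8+ baseline.

1. Every remaining transfer will include a group receiving CD45.2 wild-type littermate cells with the same CD45.1 competitors, matched for hosts, sex, dose and harvest day.
2. For each recipient and lineage, we will calculate L = log2(harvest ratio/input ratio), expressing ratios as CD45.2/CD45.1.
3. We will estimate the gene effect as mean knockout L minus mean control L, with a confidence interval and experiment as a block. This assumes that background and gene effects multiply.
4. We will confirm any effect with the markers swapped.

The bias is variable and thinly documented, so our own controls will set the baseline and group sizes. Any CD8+ skew in the existing files will be reported as confounded with congenic background.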